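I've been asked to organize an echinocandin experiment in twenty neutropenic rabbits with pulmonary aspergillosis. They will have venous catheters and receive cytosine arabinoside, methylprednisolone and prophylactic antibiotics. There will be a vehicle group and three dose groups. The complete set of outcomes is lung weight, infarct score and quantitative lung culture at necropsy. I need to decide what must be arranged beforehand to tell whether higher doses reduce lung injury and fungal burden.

This regimen makes me think of baseline galactomannan. Some rabbits prepared this way have a serum index above 3 before they are inoculated, and it stays flat, so it cannot show a treatment response. The evidence is slim, but as much as a third of those data can go. The readings are probably false positives, with the cause still unexplained. If serum galactomannan were an endpoint, I would test on arrival and after preparation, and read the results before inoculating.

Does any of my outcomes depend on that index? Lung weight comes from a balance, infarct score from inspecting the lobes, and fungal burden from colonies on plates. None uses a serum antigen reading. Screening would add blood draws and might lead me to reject rabbits that would give perfectly usable results. The ordinary design will do.

1. I will acclimatize the rabbits and make the usual health checks, then prepare all of them on the same schedule.
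2. I will randomize them to the four groups and balance any inoculation days across groups, so that day effects cannot pass for dose effects.
3. I will fix the humane endpoints and necropsy time in advance, and specify how animals euthanized early will be handled in the analysis.
4. I will have the lungs weighed and scored by someone who doesn't know the assignments.
5. I will sample tissue consistently, culture it by one procedure, and express the counts per gram, with a stated rule for values below the detection limit.
6. I will confirm that the vehicle animals developed disease, then compare each outcome across doses, putting colony counts on a log scale and reporting confidence intervals.

I have no reason to order galactomannan kits or hold reserves against high baselines. I'll book the twenty rabbits and proceed with the standard protocol.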